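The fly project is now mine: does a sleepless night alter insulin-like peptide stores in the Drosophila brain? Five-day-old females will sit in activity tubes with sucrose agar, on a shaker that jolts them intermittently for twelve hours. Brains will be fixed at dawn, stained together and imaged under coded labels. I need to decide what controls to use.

Staining variation would be the standard objection, but a single batch scored blind answers it.

I'm more bothered that one manipulation does several things. An animal made to stay active may burn more, and may eat more or less, so any nutrient-sensitive readout has a second reason to move. Here the shaker could unbalance the energy budget, and these neurons retain peptide when a fly is starved. Brighter cells might mean underfed flies, while extra feeding might push the other way. Either could get written up as a sleep effect.

Mice kept up for six hours from light onset can shed about 5% of their weight with chow available. Findings vary between labs, with intake unchanged in some hands and over twofold higher in others. I can't carry those numbers over to flies, so I have to check.

First I'll measure consumption in shaken and resting flies, and weigh batches at dawn on two baseline days and after treatment. I'll assay glycogen and triglyceride too, since fly weight is largely water.

Should weight or reserves drop, matching meals won't suffice. I'll add unshaken flies restricted to a similar deficit, and watch their activity records, because hunger also suppresses sleep. If it does, I'll try richer food for both shaken and resting flies, verifying that it prevents the loss. Should consumption climb, I'll limit the shaken flies to what the resting ones eat, and still check reserves, as bigger meals don't rule out a deficit.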